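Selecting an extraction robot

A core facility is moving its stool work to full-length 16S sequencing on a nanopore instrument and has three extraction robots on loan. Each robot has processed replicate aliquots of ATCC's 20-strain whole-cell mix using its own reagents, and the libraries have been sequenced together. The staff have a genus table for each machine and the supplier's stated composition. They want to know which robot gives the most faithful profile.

Before choosing, run a whole-cell mock from a second supplier, such as Zymo, through every robot at least in duplicate. A cell preparation can depart from its label for reasons peculiar to that product. In the ATCC mix, *Bacillus* can take over 30% of reads against a nominal 6%, even with extractions that handle other material well. The robot closest to that label might simply be the one that recovers *Bacillus* least efficiently.

Calculate expected shares by multiplying each cell fraction by its 16S copy number and dividing by the sum of those products. Then divide observed by expected for each genus. Agreement within about threefold is a reasonable guide for cells.

If all robots severely distort one mock in the same way but recover the other, report the distortion and rank them on the other alone. Suspect a robot that fails both while its competitors pass. If everything fails, examine the shared steps.

The evidence for this excess is limited and comes from V4 sequencing, so check its size on your platform. A matching DNA standard will expose errors introduced after extraction.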